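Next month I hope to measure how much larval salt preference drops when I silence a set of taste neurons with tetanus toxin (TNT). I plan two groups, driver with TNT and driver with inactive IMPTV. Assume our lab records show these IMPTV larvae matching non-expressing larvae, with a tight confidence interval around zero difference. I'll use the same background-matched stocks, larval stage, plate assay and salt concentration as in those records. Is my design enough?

It is. A separate baseline matters when IMPTV animals might respond less than non-expressing ones, as happens with dilute synthetic pheromones under R58F10-GAL4. Your records already exclude a meaningful gap for the very stocks, stage, assay and dose you will use. Their tight interval is what makes them sufficient. Test your two groups side by side, subtract the TNT mean from the IMPTV mean, and give a confidence interval. Cite the earlier match in your methods, and use IMPTV as your measure of normal salt preference.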